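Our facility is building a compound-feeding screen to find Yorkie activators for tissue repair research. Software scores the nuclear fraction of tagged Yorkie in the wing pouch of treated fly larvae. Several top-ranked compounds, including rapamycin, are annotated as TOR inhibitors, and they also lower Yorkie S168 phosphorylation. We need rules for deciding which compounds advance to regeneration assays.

Advance a compound only if it raises Yorkie-dependent transcription. TOR inhibition can leave Yorkie more nuclear and less phosphorylated while reducing its enhancer binding and output, so the current ranking may reward compounds that do the opposite of what we want.

Retest each hit against vehicle using fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer reporter. Include yki knockdown to establish that decreases are visible, and an unrelated gene to reveal general effects on expression. A flat ex-lacZ signal alone is inconclusive, since it can miss TOR inhibition.

Where an important hit gives conflicting results, measure diap1 enhancer occupancy by chromatin immunoprecipitation. Budget 150–200 discs per condition, with IgG, unrelated-locus and yki-knockdown controls, because baseline enrichment is only two- to threefold. Classify compounds that lower reporters and occupancy as reducing Yorkie activity, whatever their imaging score.

The evidence for unproductive nuclear accumulation is narrow and specific to the pouch. Let the reporters decide for each compound, and do not assume that hinge, eye or leg tissue behaves alike.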